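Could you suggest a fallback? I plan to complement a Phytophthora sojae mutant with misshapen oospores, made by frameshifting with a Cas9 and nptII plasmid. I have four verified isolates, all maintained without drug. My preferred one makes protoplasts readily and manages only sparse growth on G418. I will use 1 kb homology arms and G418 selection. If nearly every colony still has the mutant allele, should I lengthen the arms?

Before rebuilding anything, notice that you are letting a weakened function stand in for an absent one. What remains of such a function can be enough to give the full outcome. Protein chemists meet this when a tail, mutated so that it shouldn't bind, still shuts down the enzyme to which it is fused, probably because the tether keeps it so close.

Your sparse growth points to an nptII copy that is still working a little. Among all the protoplasts you plate, many can then survive without new DNA, and a failure of selection will look like poor recombination.

You can use G418 again, provided that the old copy is completely silent. Fresh nptII confers resistance in such a line, so don't discard an isolate over a positive genomic PCR. Plate all four on 50 µg/ml G418 beside wild type and a resistant line, and keep only those with no growth and no nptII transcript by RT-PCR. Next, run a mock transformation, requiring good regeneration without drug and no colonies with it. If none passes, subculture further and retest, or select with oxathiapiprolin instead.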